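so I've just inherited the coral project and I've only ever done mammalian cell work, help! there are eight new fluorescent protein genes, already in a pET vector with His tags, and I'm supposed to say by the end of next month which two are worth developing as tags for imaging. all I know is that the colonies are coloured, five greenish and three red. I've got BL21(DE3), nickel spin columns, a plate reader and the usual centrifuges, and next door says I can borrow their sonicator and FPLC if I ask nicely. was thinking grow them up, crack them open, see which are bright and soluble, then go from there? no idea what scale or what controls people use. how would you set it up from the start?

Your plan is right, but add a test for oligomerisation. Coral proteins are usually tetramers, which can make fusion partners clump or mislocalise, so the brightest may not be the best tag. Include mEGFP and mCherry as benchmarks, ideally in the same vector, and empty vector as the blank.

In week one, transform BL21(DE3) and start overnight cultures. Dilute 1:100 into 50 mL LB with antibiotic in 250 mL flasks, shake at 37 °C to an OD600 of about 0.6, then add 0.5 mM IPTG and leave overnight at 20 °C. Grow a small parallel set at 37 °C, since many coral proteins fold poorly at mammalian temperatures.

In week two, pellet each culture in two halves. Judge solubility on one with B-PER, a mild detergent reagent, since sonication can disperse bright aggregates and make them look soluble. Use 4 mL per gram of cells, rock for 15 minutes at room temperature and spin above 20,000 g for 10 minutes. Resuspend the pellet to the same volume, rank by the supernatant's share of the fluorescence, and compare matched amounts by SDS-PAGE. mEGFP should extract almost fully. The sonication bias may not hold everywhere, so check against your sonicated halves.

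Resuspend those in 3 mL of 50 mM Tris pH 8, 300 mM NaCl and 10 mM imidazole. Sonicate on ice in 10 second bursts for about two minutes total, then spin as above. B-PER also works if the sonicator is busy. Purify the supernatants on nickel, washing with 20 mM imidazole and eluting with 250 mM, then exchange into PBS.

In week three, record spectra and compare fluorescence per amount of protein against the matching benchmark, diluting until the signal is linear. Reread the reds a day later, as they can mature slowly, and check for green emission that would spoil two-colour imaging. Then borrow the FPLC for size exclusion on a Superdex 200 or similar. Monomers run near 27 kDa and tetramers near 110 kDa. Unboiled samples on a gel give a rougher fallback.

Spend the remaining time testing your best three or four in mammalian cells, fused to tubulin or Lifeact, checking localisation and bleaching. Order those cloning primers early. Choose the two that are soluble, bright at 37 °C and closest to monomeric. If all are tetramers, pick on solubility, brightness and maturation, and report that they will need engineering.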